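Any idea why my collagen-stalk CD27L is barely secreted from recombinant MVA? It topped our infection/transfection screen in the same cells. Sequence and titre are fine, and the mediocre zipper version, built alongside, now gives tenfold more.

My best bet is the collagen stalk. Collagen-containing fusions can express well from plasmids in vaccinia-infected cells yet poorly from the viral genome, and MVA may do the same. The cause is uncertain, but concentrating expression in viral factories may hinder collagen production. Unlike the zipper, the stalk also needs proline hydroxylation, so it may fold poorly and be retained in the ER if your production medium is leaner. Your screen also involved infection, so host shutoff alone wouldn't explain it.

Infect at MOIs of 0.5 and 5 in the screening medium, with and without 50 µg/ml fresh ascorbate daily. Include the zipper virus and original infection/transfection, then blot lysates and supernatants at 24 and 48 hours, reduced and non-reduced. Protein accumulating in cells suggests retention, and if ascorbate or the lower MOI rescues secretion, simply adopt that condition.

If the lysate is also weak, suspect expression. Parental or deleted virus can hide behind a good titre and sequence, so immunostain plaques for CD27L and repurify if some are negative. Check the stalk for poxvirus early termination motifs too, which a plasmid screen largely misses and silent changes will fix.

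Finally, the protein may be secreted but missed. A strong supernatant band with a weak ELISA suggests epitope masking, while comparing samples before and after filtration will reveal handling losses.

Meanwhile, titrate both viruses' supernatants in a CD27 activity assay and choose by activity per volume. The zipper may be good enough, with cross-linking if needed. If you rebuild for higher multimers, try a collagen-free scaffold: the surfactant protein D N-terminal peptide and coiled coil, joined to CD27L by a flexible linker.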